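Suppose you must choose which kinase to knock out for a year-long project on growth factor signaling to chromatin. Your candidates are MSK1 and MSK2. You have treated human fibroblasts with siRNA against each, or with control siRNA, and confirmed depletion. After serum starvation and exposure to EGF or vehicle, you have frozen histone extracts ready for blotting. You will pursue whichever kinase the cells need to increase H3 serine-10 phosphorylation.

Most people would reach for an H3S10ph antibody and look for the knockdown that removes the induction. But they may find no induction to remove, even with control siRNA, and abandon both candidates.

Look one residue along the tail. In these cells, the detectable EGF response occurs where lysine 9 is dimethylated, and those methyl groups prevent many S10ph antibodies from binding. Erasing your band with phosphatase won't warn you, since that tests only what the antibody already sees. Nor can you watch H3K9me2 fall, because that pool is hundreds of times larger.

So base your decision on an antibody to the combined H3K9me2S10ph epitope, with the conventional one alongside. Begin by challenging both with peptides on nitrocellulose: unmodified, K9me2, S10ph and K9me2S10ph, at 0.5 and 1 µg each. Include acetylated and phosphorylated K9me3 versions if you can. Your main probe should light up only its own target.

Next, make sure your extracts are suitable. You want roughly 24 hours of starvation followed by 30 minutes of 750 pM EGF. You also want equivalent cell cycle profiles, because a knockdown that alters mitosis will alter this mark too.

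Run one blot for each phospho antibody and another for total H3. Use BSA to block, and work out the three linear ranges independently. Divide every phospho band by total H3, then by the average vehicle ratio for that siRNA. Give each antibody its own graph, since their scales are unrelated, and use a pilot to decide how many repeats you need.

Now you can choose. Expect MSK2 depletion to prevent the rise and MSK1 depletion to spare it. A two-hour pretreatment with 5 µM SB747651A should block it too, and mass spectrometry can settle lingering doubts.

Not every laboratory sees this pattern, and the direct evidence is thin. Confirm it with both antibodies before committing your year, and remember that individual promoters may behave differently.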